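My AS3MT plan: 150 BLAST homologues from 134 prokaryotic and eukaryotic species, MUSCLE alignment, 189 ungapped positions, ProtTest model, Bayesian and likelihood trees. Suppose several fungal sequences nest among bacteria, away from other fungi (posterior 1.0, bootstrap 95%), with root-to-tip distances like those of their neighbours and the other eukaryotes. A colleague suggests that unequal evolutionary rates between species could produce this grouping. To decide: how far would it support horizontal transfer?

What my tree responds to is the pattern of shared residues across 189 columns, so I need to ask what else could make fungal proteins share residues with bacterial ones. Unequal rates can do it when fast lineages converge by chance, or are pulled away from their relatives, and high support would not protect me from that bias. But it needs markedly unequal branches. These fungi have root-to-tip distances like both their bacterial neighbours and the other eukaryotes, and both my methods allow rates to differ among branches. A hidden bias would have to carry ordinary-looking sequences inside a bacterial clade with 95% bootstrap support, which seems unlikely.

Without transfer, I would expect these sequences to join the other fungi. An ancient duplication followed by losses could separate them, but that would more naturally give a second eukaryotic clade. To nest them among particular bacteria, I would need very old paralogues and many independent losses. That remains possible, but it is much less economical.

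Bacterial DNA in a fungal assembly would also give this placement, with ordinary branch lengths. For one sequence I would take that seriously, but here related contaminants would have to enter several assemblies. I can check this readily in the existing records: contaminants should be nearly identical to bacterial genes and sit on bacterial-looking contigs, whereas resident genes should have fungal neighbours and perhaps introns.

I would therefore read the result as good support for horizontal transfer, most likely from bacteria into these fungi, and tell my colleague that unequal rates are a poor explanation for it. I would report the branch lengths and flanking genes alongside the tree. I would stop short of naming the exact donor or dating the event, since one short protein and a BLAST-based sample resolve those much less well.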